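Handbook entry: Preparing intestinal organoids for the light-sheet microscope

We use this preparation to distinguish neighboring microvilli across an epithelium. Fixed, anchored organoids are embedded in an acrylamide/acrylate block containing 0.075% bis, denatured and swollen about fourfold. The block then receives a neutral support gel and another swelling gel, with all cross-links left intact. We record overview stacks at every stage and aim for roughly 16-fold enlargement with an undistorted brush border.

1. Rock the swollen block in water containing only 0.2% ammonium persulfate (APS) and 0.2% TEMED for 2.5 hours at 37 °C. Some bis reacted at just one end during casting, leaving vinyl groups that rinsing cannot remove. Radicals consume them now. If you embed directly, they can bond to the incoming gel and restrict swelling.
2. Wash in water for 30 minutes at 37 °C and 30 minutes at room temperature, since residual initiator could set the next mixture early.
3. Stain if required, swell again in water and cast the neutral gel. This support limits shrinkage in the ionic monomer solution.
4. **Repeat steps 1 and 2.** The support gel introduces fresh vinyl groups. Confirm that your fluorescence survives the radicals.
5. Infiltrate and polymerize the final gel, then expand it in water. The networks should now be freer to rearrange separately.
6. On your first run, carry a matched block through without radical treatment, because the size of the benefit is not well established. Register each block's stacks and compare enlargement, distortion and microvillar continuity.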